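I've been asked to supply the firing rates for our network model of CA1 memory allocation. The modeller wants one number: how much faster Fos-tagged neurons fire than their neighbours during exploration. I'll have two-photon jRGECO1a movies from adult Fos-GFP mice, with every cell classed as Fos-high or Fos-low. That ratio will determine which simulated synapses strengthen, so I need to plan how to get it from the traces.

These traces arise when spikes admit calcium, the indicator brightens, and we divide the change by baseline fluorescence. My ratio therefore reflects both firing and signal per spike. In young mouse CA1 slices loaded with Cal-590 dextran, Fos-high cells give smaller peaks for the same spikes. A shared conversion could hand the modeller too low a ratio. Whether this carries over to jRGECO1a in living adults is unsettled.

I'll ask for simultaneous electrical recording and imaging of both groups, in several mice, under our conditions. From those I can calculate g, the integrated ΔF/F per spike in Fos-high cells divided by that in Fos-low cells. A tight match between groups would justify one scale. Otherwise, I'll first try dividing our high-to-low ratio of integrated ΔF/F per second by g, carrying through the uncertainty across animals. That correction is unproven, and needs roughly linear responses and the same g during exploration.

Electrically measured rates would also serve. If I can get neither, I'll deliver a fluorescence ratio and have the modeller leave relative firing as a free parameter.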